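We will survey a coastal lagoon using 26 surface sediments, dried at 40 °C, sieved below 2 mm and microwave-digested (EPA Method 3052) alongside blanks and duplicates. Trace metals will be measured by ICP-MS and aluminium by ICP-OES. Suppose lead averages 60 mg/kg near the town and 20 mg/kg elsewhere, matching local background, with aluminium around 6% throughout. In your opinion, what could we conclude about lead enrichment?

The telling detail is that aluminium stays near 6% throughout. Lead tends to concentrate in fine, clay-rich sediment, so a muddier area can look polluted through sorting alone. For that to explain a threefold difference, the town sediments would need much more clay, which should show as higher aluminium. Method 3052 uses hydrofluoric acid to dissolve silicates, so these are essentially total aluminium values, and their uniformity makes grain size an unlikely explanation.

The lead-to-aluminium ratio is about 10 mg/kg per percent aluminium near the town and 3.3 elsewhere. Because the latter matches local background, the enrichment factors are about 3 and 1 respectively.

Provided the blanks and duplicates are satisfactory, you can conclude that surface sediment near the town is enriched roughly threefold in lead, an excess of about 40 mg/kg, while the other sampled areas show no enrichment on average. The pattern supports an input associated with the town, although it does not identify the particular source. Report each group's sample number and spread alongside its mean.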